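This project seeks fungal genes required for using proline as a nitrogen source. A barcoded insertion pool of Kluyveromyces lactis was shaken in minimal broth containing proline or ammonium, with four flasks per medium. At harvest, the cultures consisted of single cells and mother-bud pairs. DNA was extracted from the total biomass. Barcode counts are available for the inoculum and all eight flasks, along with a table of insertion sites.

**Suitability of the samples.** Biomass from liquid culture can give nearly unrelated replicate scores when a fungus grows as hyphae, perhaps because fused networks retain chance differences among germlings. Such screens are better run on agar with a harvest of new conidia. These cultures consisted of freely mixing yeast cells, so we will analyze the existing counts as an ordinary liquid competition.

**Scoring.** We will retain insertions in the central 90% of coding regions and exclude barcodes with too few reads. For each flask, we will calculate log2(relative abundance at harvest / relative abundance in the inoculum) and take the mean for each gene.

**Quality control.** We will inspect correlations between replicate flasks and verify that known proline catabolism mutants decline on proline.

**Calling candidates.** A gene must have fitness below −1.5 and fitness divided by standard error below −3 against both the inoculum and the ammonium cultures. The second comparison excludes generally slow growers.

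**Follow-up.** Candidates supported by several independent insertions will be tested first in individual growth curves.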